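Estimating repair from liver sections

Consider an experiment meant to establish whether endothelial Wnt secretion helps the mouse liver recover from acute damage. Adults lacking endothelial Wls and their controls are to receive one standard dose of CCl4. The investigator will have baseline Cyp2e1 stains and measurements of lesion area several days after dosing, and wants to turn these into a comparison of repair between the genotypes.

Let I be the initial lesion area and f(t) the fraction still unrepaired at time t. The measured area is

A(t) = I × f(t).

For mutants (m) and controls (c), it follows that

Am/Ac = (Im/Ic) × (fm/fc).

The observed ratio equals the repair ratio only when Im and Ic are equal and above zero.

It is tempting to estimate I from the area stained for Cyp2e1, the enzyme that activates CCl4. Yet mice that lose endothelial Wls before dosing retain a few positive layers and show no detectable injury. With Im effectively zero, Am is near zero whatever their capacity for repair. Nor does a general correction for disturbed zonation exist. Stellate cell depletion removes roughly four fifths of the injury, whereas endothelial Rspo3 deletion alters glutamine synthetase (GS) and removes none. I must be measured in each genotype.

A deletion made after dosing lets both groups meet CCl4 with Wls intact, which leads to this procedure.

1. Assign tamoxifen-naive Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates to CCl4 or vehicle.
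2. Deliver CCl4 intraperitoneally on day 0, using 1 μL/g diluted fourfold in corn oil.
3. Follow in all groups with three consecutive daily intraperitoneal doses of tamoxifen, each 250 mg/kg.
4. Test Im ≈ Ic in a pilot of about three mice per genotype, plus vehicle-treated mutants, using ALT/AST on days 1 and 2 and necrosis on day 2. If they differ, the injury term does not cancel.
5. In the full experiment, record day 2 ALT/AST and day 5 perivenous F4/80 staining.
6. Measure lesions, GS, Cyp2e1 and E-cadherin on days 5, 7 and 15.
7. Compare markers with each genotype's vehicle group. Deletion alone yields the same altered pattern by two weeks, so markers alone cannot distinguish failed repair from lost maintenance.

With initial injury shown to be comparable, read Am/Ac, while control lesions remain measurable, as the relative fraction left unrepaired.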